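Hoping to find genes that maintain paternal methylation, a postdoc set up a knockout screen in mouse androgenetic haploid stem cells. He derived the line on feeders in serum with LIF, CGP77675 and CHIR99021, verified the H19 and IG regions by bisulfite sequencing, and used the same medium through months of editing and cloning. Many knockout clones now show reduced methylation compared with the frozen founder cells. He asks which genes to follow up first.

None can be ranked yet, because his culture conditions can produce this result without any knockout. Both regions slowly lose methylation in serum even when those two inhibitors are present. Comparing late clones with early founders confounds the edit with time in that medium.

He should rebuild the line so that serum is only a starting aid. Blastocysts need DMEM with 15% fetal bovine serum, since an entirely serum-free start gives outgrowths that will not passage. Within one or two passages, he should replace this with N2B27 and never return to serum. The feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF belong in both phases. Transferring his depleted clones is unlikely to bring their imprints back.

He should then repeat the candidate edits and sequence several independent clones per gene beside passage-matched control clones, because even good lines contain some poorly methylated cells. The schedule rests on only a few mouse lines, so those controls will also show whether it holds his baseline steady.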